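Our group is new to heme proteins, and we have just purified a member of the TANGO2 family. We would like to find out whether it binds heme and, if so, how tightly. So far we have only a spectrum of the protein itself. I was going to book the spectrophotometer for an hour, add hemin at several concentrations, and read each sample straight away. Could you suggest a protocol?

Book the whole day, and postpone the concentration series. A protein from this family can sit with ferric hemin for more than four hours before a Soret peak emerges, so immediate readings could all be falsely negative. Dithiothreitol (DTT) can shorten the wait and increase the signal. Your first job is to find the right time and redox condition.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl. It should be untagged or Strep-tagged, as a His-tag can bind heme.
2. Divide it in two, and give one half 5 mM fresh DTT. Add 10 µM hemin from a new DMSO stock to both.
3. Make hemin-only and protein-only tubes for each half at the same moment. Heme can deteriorate in aerated DTT, so controls made later will mislead you.
4. Keep all tubes at 20 °C away from light. Take spectra from 300 to 600 nm at once, after 30 minutes, and hourly until six hours have passed.
5. Correct for buffer, subtract both controls, and plot the signal near 412 nm against time. Note when it flattens.
6. Using the better condition, incubate protein with 0–30 µM hemin in individual tubes for that duration. Saturation around 10 µM points to one heme per protein.
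7. Obtain an apparent Kd by fitting ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P). Here P is total protein, H is total heme, and S = P + H + Kd.
8. Treat a nonbinding protein identically, and confirm any positive by tryptophan quenching corrected for heme's absorbance.

This schedule draws mostly on one bacterial protein, so shorten it if yours plateaus promptly. It is also unsettled whether DTT or sodium dithionite is the appropriate reductant, so try dithionite without oxygen if DTT gives nothing. Even clear binding would not establish that the protein traffics heme in cells.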